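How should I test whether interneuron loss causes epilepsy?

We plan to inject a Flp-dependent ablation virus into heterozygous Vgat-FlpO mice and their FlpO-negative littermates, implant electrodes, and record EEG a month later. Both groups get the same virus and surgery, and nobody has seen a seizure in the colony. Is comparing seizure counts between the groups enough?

Best answer: No, because your groups differ in genotype as well as cell loss. Injected, implanted heterozygotes can seize without ablation, perhaps half or more in an affected colony, despite looking normal beforehand. The insertion may weaken inhibition, but the evidence is thin and surgery could contribute, so measure your own background.

Randomize carrier littermates to ablation or control treatment with identical surgery, and report noncarriers separately. Choose an ablation you can trigger later, because a virus that kills upon expression leaves no clean baseline when injected at implantation.

Allow two weeks of recovery, then collect at least one week of continuous video-EEG, or longer if seizures are rare. Keep recording through ablation and for at least four more weeks, analyzing each separately. Starting at one month could miss severe early clusters and leave you with rates resembling those of unablated carriers.

Your effect is the mean change in daily seizures in ablated carriers minus the mean change in control carriers. If mice seized at baseline, you can claim at most that ablation worsened epilepsy.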